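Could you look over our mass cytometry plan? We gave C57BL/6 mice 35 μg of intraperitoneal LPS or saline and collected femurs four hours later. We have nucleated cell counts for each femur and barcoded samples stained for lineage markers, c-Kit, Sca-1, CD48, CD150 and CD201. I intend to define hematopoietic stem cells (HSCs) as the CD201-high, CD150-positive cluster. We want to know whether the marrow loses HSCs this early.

Take CD201 out of the population definition, including the clustering channels. HSCs lose much of their surface CD201 within four hours of LPS, whichever instrument reads it. Your cluster would shrink even with every cell still present, whereas conventionally gated numbers hold steady.

1. Normalize, debarcode and select live, nucleated singlets.
2. Apply the same Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ gate to every mouse.
3. Divide gated events by live nucleated events, then multiply by that femur's viable nucleated cell count. This assumes you did not enrich the samples.
4. Within the gate, report CD201 intensity, percentage positive and both subset counts, using a metal-minus-one control for the boundary.

A steady total with cells moving into the CD201⁻ subset points to altered phenotype. Overlay Sca-1 and c-Kit as well. If they shift and the total changes, recount without Sca-1 to look for progenitor contamination.

Evidence for the conventional gate's stability is limited to your dose, strain and time, so pilot any other conditions. Claims about functional HSC numbers would need transplantation.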